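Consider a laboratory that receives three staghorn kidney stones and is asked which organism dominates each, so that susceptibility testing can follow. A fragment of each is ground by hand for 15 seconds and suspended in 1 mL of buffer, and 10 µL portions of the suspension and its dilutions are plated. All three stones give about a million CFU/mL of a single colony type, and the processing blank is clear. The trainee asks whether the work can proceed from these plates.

It can. The way a stone is broken up matters when survivors are so scarce that counts lie near the plating limit of 100 CFU/mL. In that range, brief grinding can leave enough cells trapped to give a false negative, and a short bead-beating cycle is preferable. These suspensions are about ten thousand times above the limit, so better release would not alter the positive result and is unlikely to alter the dominant organism. Pick isolated colonies from the dilution plates, identify them and set up susceptibility tests as usual. There is no need to reprocess the stones.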